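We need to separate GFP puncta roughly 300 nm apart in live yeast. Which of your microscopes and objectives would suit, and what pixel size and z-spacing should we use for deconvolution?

I would use a widefield fluorescence microscope with a 100x oil objective of NA 1.4 or higher, about 65 nm pixels and 200 nm z-steps, followed by deconvolution. I don't have the facility's instrument list, so match that specification when you book. Yeast are thin enough for widefield to work well, and its lateral resolution with GFP is about 220 nm, so 300 nm is achievable with good signal.

A camera with 6.5 µm pixels gives you 65 nm at 100x without binning. A 60x objective with a 1.5x magnifier gives 72 nm, which is also fine, whereas a 16 µm EMCCD needs about 2.5x extra magnification at 100x. Collect 35 to 40 slices to cover the cell with some margin, starting at 20 to 50 ms exposures and low illumination. Deconvolve with a measured point spread function from 100 nm beads, using about 15 to 30 iterations, and check that pairs are at least suggested in the raw data.

The main limitation is orientation. Axial resolution is only about 500 to 700 nm, so puncta stacked above one another will merge. If you need those pairs too, 3D structured illumination gives roughly 120 nm laterally and 300 to 350 nm axially, which is still borderline and costs more bleaching. If the puncta contain different proteins, labeling them in two colors solves this more easily. A spinning disk is better when cytoplasmic background is high, and Airyscan or SoRa gives more margin for pairs of unequal brightness.

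Movement may matter more than optics, since puncta can travel 300 nm during a stack. Use a piezo drive and a cropped camera field, or take fewer slices if they move quickly. Immobilize the cells on concanavalin A coated No. 1.5 glass in synthetic medium, because YPD is strongly fluorescent. Before collecting a full dataset, image a fixed sample too: if pairs separate only there, you probably need faster acquisition.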